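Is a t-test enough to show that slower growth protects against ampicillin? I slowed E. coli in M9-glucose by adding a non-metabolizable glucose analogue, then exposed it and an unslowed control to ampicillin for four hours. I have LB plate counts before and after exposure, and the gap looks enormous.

A t-test cannot tell you whether plating created most of that gap. Rich agar can undercount damaged survivors from fast cultures roughly fiftyfold while barely affecting slow ones. Repeat with washed cells, making at least three tenfold series to extinction in each culture's own treatment medium without ampicillin. When no more wells turn turbid, use a most probable number table and divide by pretreatment counts obtained likewise. The bias is poorly mapped across strains, so plate in parallel and trust colonies only in conditions where both counts agree.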